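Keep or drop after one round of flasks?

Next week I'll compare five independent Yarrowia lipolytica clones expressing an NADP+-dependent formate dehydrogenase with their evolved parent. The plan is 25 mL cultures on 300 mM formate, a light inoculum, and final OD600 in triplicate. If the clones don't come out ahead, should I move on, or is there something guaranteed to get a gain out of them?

Best answer: Duplicate the whole set, parent included, with 10 mg/L of the antioxidant BHT (butylated hydroxytoluene). Vortex 25 µL of 10 g/L acetone stock into each 25 mL, and put 25 µL of acetone in the others. Oxidative stress can completely hide this enzyme's contribution. You want the clones ahead in BHT, with their OD relative to the parent up by more than the spread of your triplicates.

Is it guaranteed? No. BHT does about double the engineered strain's OD without benefiting the parent, but that covers one enzyme and one lineage in dilute cultures like yours. Even the direction in which extra NADPH moves reactive oxygen species (ROS) depends on whose results you read, so stain all your groups with dichlorofluorescin diacetate.

If BHT leaves growth unchanged and clone ROS isn't clearly beneath the untreated parent's, try priming precultures with 10 µM menadione for six hours. If ROS is clearly beneath it and they still tie, investigate flux, ATP and assimilation. If they win only with protection, keep the construct, overexpress SOD3 or GSR1, and stain the resulting strain too.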